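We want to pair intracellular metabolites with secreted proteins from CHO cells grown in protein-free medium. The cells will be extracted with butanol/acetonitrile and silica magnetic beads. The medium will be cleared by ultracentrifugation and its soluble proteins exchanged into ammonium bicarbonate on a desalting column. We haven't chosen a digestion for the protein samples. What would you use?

Serum albumin often swamps secreted proteins, but your medium contains none.

The solvent and beads suggest another difficulty, because tightly packed material can hide from an enzyme and so seem absent. For protein aggregated that way, heat-stable trypsin at 60 °C for 40–60 minutes finds roughly a quarter more proteins than standard trypsin overnight at room temperature. Access is the probable reason, and the overnight digest misleadingly shows fewer missed cleavages.

That needs an aggregate, however. Your beads meet only the cells, while the proteins you want come from the medium and stay in solution throughout.

Use an ordinary solution digest. Unfold the proteins in the usual way, reduce and alkylate their disulfides, and dilute any denaturant to a level that trypsin tolerates. Add standard trypsin at 1:50 enzyme:protein, incubate overnight, then acidify and desalt.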